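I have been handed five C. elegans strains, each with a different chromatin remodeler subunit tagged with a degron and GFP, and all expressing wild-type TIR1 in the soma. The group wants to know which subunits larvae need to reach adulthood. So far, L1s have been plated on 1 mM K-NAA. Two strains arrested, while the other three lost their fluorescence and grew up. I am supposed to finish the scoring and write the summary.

All three negatives rest on one auxin at a modest dose. That bothers me, because a strain that reaches adulthood on K-NAA can arrest on IAA. The lost fluorescence does not settle it, since GFP clearance does not predict which compound gives the stronger phenotype. Simply switching to IAA will not do either, as neither always wins.

I will put all five strains on four kinds of plate: 4 mM IAA, 1% ethanol to match my 400 mM stock, 4 mM K-NAA, and plain medium. The TIR1-only parent goes on all four to reveal toxicity. The arresting strains can show that my plates work, but they cannot choose an auxin for the others.

I need at least 100 synchronized animals per condition, staged daily through day four, with adult gonads inspected. I will check GFP in several tissues after at least two hours.

Repeatable arrest on either compound, with healthy controls, counts as a requirement. I will write "no requirement detected" only if both give normal development and verified depletion.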